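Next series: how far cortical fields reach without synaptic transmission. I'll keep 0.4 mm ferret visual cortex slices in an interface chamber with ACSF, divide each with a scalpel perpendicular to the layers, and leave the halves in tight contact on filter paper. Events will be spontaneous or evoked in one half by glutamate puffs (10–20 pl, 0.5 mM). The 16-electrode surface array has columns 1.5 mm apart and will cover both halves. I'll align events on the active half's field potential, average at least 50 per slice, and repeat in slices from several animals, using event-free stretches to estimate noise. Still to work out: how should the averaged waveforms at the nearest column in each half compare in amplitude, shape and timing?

Let's draw the active half as a set of current sources and sinks. The cut severs axons, but wet tissue and filter paper still conduct, so the other half sees a field essentially instantaneously. If the cut lies midway between columns, our far electrodes are about 0.75 mm from the closest active tissue, while our near electrodes sit directly on it. The thin conducting layer in an interface chamber helps keep that distant signal measurable.

Does instantaneous conduction mean identical timing? The source itself travels, at roughly 10 mm/s for slow cortical events. After passing our near column, it needs roughly 75 ms to reach the cut, where it contributes most strongly to the far recording. We can therefore get offset peaks and somewhat different shapes without any delay in crossing the cut.

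Could the other half fire in response? The fields should polarize its neurons only slightly, enough to bias spontaneous timing but unlikely to trigger events reliably. A 10–20 pl puff is also too small to deliver much glutamate across unless placed beside the cut. We can check for multiunit firing and separate out trials containing local events.

A shared reference could also add a common waveform, which matters when the real signal is small. We should keep the reference distant and confirm that amplitude falls at successive columns.

We should therefore expect a much smaller, smoother version of the slow waveform across the cut, usually with the same polarity at matching layers and without local multiunit firing. A rough amplitude estimate is a tenth of the active side, perhaps a few percent to a quarter depending on geometry and fluid depth. Averaging 50 events reduces independent noise about sevenfold, so it should be detectable. The waveforms should largely overlap in time, with any peak offset of tens of milliseconds reflecting travel within the active half.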